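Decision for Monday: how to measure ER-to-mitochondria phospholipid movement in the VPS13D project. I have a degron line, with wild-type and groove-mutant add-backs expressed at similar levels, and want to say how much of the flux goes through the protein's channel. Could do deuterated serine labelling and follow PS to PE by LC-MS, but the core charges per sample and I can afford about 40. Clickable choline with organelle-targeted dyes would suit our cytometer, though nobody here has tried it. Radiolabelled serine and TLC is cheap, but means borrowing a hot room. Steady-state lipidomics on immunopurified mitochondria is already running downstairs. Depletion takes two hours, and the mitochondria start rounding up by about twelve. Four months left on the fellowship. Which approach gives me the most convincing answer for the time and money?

I'll use deuterated serine and LC-MS, because PS to PE conversion reports delivery to mitochondria and fits inside the window before they round up. Steady-state lipidomics can't give flux, and clickable choline would take too long to establish.

1. I'll spend four samples on a pilot, one unlabelled and three timed, to check that labelled PE is measurable and still rising. Whole-cell extracts will do.
2. The other 36 cover four conditions (undepleted, depleted, and depleted with each add-back), three times and three independent experiments.
3. I'll deplete for two hours, then add about 0.4 mM D3-serine in serine-free medium with dialysed serum, harvesting at roughly one, two and four hours.
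4. I'll compare labelled PE relative to labelled PS, so altered PS synthesis doesn't masquerade as altered transport. Blots for PISD and a membrane potential check will help exclude a decarboxylation defect.

The wild-type rescue minus the mutant rescue, divided by the wild-type total, estimates the share needing the mutated residues, provided the mutant localises normally. That applies to PS only, and parallel routes may compensate. Even a correctly localised groove mutant might also tether poorly, which would overstate the channel's share, though this is uncertain for VPS13D. Checking by liposome capture with titrated, purified proteins is unrealistic in four months, so unless this mutant is known to tether normally, I'll write "consistent with channel transport, although impaired tethering cannot be excluded".

On Monday I'll book the core and ask about the hot room, since radiolabelled serine is my fallback if the pilot signal is too weak.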